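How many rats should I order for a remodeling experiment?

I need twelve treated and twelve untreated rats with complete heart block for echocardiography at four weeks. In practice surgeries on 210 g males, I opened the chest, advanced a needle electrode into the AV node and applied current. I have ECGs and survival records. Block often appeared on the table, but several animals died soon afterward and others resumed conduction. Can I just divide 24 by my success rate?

Switch to a blunt electrode held on the surface before you calculate that order. A powered needle adheres to myocardium and rips it as you pull out, so your deaths may well be avoidable hemorrhages. A thicker needle can give more immediate block, but it won't cure the bleeding.

Round and polish a 0.8 mm wire and fix it to your pencil. Move the right auricle aside with a cotton swab, then set the tip lightly on the muscle between the fat pad and aorta. Don't go up to 2 mm, which usually catches the aorta with fatal results. Coagulate at 25 W for 3 seconds, repeating once if conduction persists after a minute.

Next, calculate p as the number alive and blocked at four weeks divided by all rats operated on. Block on the table overstates your yield. Order 24/p, rounded up, plus any shams. If p were 0.8, that would be 30.

Get your own p from a pilot, because experience elsewhere is mixed and some groups do succeed with needles.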